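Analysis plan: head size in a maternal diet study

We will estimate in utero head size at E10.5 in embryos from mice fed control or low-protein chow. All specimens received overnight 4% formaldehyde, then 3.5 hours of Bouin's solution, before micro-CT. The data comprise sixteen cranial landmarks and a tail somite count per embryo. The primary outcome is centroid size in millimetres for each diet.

Fresh centroid size will be estimated as the scanned value divided by 0.735, with both values and the factor tabulated. This fixation can shorten heads by roughly 26–27%, so a standard 10–20% allowance would understate living size. The factor will not be used for formaldehyde–glutaraldehyde material, which loses only about 2–8%. Neither rescaling nor good size retention will be taken as proof of intact shape. Because evidence is limited and inconsistent across laboratories, we will verify the factor in both diets by photographing additional embryos fresh and after processing.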